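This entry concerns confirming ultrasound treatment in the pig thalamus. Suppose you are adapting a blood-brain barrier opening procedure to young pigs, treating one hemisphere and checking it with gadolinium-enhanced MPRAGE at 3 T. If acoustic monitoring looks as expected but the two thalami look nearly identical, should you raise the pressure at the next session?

Check the imaging first. In macaque deep gray matter, openings that are inconspicuous on MPRAGE can appear clearly on T1-SPACE, a 3D variable-flip-angle turbo spin echo. Findings vary among labs, and in pigs a missed opening is only a risk to test for. Add SPACE after contrast, starting from TR 700 ms and TE 6.4 ms. Compare both sequences at matched resolution in two to four sessions, alternating order and checking bright spots against veins and the untreated side. Hold the pressure steady meanwhile, and adopt SPACE only if it wins in both orders.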